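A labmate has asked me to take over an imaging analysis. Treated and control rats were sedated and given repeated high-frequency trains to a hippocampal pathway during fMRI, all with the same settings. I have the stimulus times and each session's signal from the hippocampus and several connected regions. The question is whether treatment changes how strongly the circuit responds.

Before averaging anything, I need to see each session's first hippocampal response. In about half, I expect it to outlast stimulation by a long way, probably through afterdischarges. Such sessions have larger late hippocampal responses and sometimes weaker prefrontal ones, so neither deleting train one nor correcting baselines makes them equivalent.

If the states differ by D, which I can estimate from controls, and the groups have prolonged fractions p1 and p2, pooling shifts my answer by (p1 − p2) × D. It also adds variance. My plan is as follows.

1. I will normalize hippocampal traces to their initial baselines, avoiding filters that erase sustained elevations.
2. Blind to treatment, I will look for two clusters in first-response recovery time and cut between them. Every scan gets its own label, because rats can switch. If there is only one pattern, I will not split.
3. I will carry that label to all regions, since the accumbens, for instance, may show no prolongation.
4. I will report state counts per group and an all-animal comparison. A treatment that changes the odds of afterdischarges is a finding, can bias within-state comparisons, and cannot be excluded with few rats.
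5. I will calculate responses as 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline.
6. I will examine the first train separately and average the plateau. That means trains five to ten for ten trains a minute apart; otherwise I must locate it.
7. With one value per animal and region, I will fit amplitude ~ treatment × state and compare treatments within states. If only the prolonged class is large enough, I will restrict the analysis and conclusions to it.
8. I will compare time to peak, which can move independently of amplitude.

Finally, splitting should shrink the spread after train one, and my conclusion should survive removing ambiguous sessions. The evidence comes from small medetomidine groups and the marker is indirect, so I will ask about electrophysiological confirmation.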